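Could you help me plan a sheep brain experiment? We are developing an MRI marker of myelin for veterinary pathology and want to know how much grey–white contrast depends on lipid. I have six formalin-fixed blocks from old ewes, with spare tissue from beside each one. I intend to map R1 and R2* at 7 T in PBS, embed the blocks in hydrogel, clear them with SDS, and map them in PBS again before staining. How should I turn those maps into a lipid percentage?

Add a third scan after shrinking the cleared blocks back to about their starting volume in 47.5% 2,2′-thiodiethanol (TDE). Clearing can as much as triple their volume, and PBS washing does not restore it. The extra water dilutes whatever still produces contrast, so your two scans would probably credit lipid with too much.

1. Acquire the PBS baseline. In this and every later session, include a vial of the medium and measure grey and white matter volumes.
2. Embed, clear, wash out the SDS, and rescan in PBS.
3. Soak the blocks in TDE until volumes and rates stop changing. Confirm that both tissues are near their baseline volumes, and scan before staining.
4. For R1 and R2* separately, calculate C = R(white) − R(grey) and the fraction lost, 1 − C(after)/C(baseline).
5. Report the PBS loss as buffer-matched and the TDE loss as volume-matched. Contrast that almost vanishes in PBS may partly return in TDE.
6. As an unvalidated check, subtract the medium's rate from each tissue's rate, multiply by that tissue's volume relative to baseline, and recalculate C. Agreement between the corrected PBS and TDE contrasts supports dilution. Disagreement suggests solvent effects or a poor model.
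7. Inspect the vial and the echo decay curves, because TDE alters relaxation and contributes its own proton signal.
8. Use cleared and uncleared pieces of the spare tissue to check for iron loss, which especially affects R2*, and for leftover lipid, since white matter clears slowest.

Neither loss is a pure lipid percentage. The evidence for recovery is also thin and qualitative, comes from aged human tissue, and does not separate shrinkage from solvent effects. Take one sheep block through the whole procedure first to see how much contrast, if any, returns for each rate.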